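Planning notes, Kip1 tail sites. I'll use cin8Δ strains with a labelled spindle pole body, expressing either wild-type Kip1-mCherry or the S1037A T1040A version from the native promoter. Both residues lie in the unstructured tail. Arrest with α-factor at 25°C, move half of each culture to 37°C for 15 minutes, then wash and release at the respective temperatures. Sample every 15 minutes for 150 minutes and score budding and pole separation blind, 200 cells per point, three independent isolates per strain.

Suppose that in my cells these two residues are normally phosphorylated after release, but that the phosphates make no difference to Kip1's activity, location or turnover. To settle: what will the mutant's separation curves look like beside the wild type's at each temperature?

Without Cin8, pole separation depends on Kip1, so I have a sensitive background. If the phosphates do nothing, a difference between strains would have to come from the substitutions themselves or from something that treats the strains unequally.

My first thought is that the alanines could destabilise Kip1 at 37°C, leaving too little motor. That would be credible for buried residues or a hydrogen bond holding a fold together. Here I am removing two hydroxyls and a methyl group from an unstructured tail, where there is no fold to melt. The changes would have to create a degradation signal or disrupt a binding contact that needs the unmodified side chains. Neither is impossible, but nothing points to them, and I have already supposed that losing the phosphates leaves turnover alone. I expect comparable protein levels.

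Next I consider what the labels and handling do. The mCherry and the pole marker could each weaken an already marginal spindle, but both strains carry them, and there would have to be a specific interaction with the alanines to separate the curves. Residual α-factor and cooling during washes would shift release in both strains, which budding will reveal. Heat also does more than test the protein: it can transiently delay Start, and cin8Δ cells often struggle at 37°C. That could lower both curves and narrow the range for seeing a defect, but it would not single out the mutant.

I therefore expect the mutant's curves to overlie the wild type's at both 25°C and 37°C, within the scatter among isolates. At 25°C, separation should follow budding with the same lag, slope and plateau in both. At 37°C, it may be later or less complete, but to the same extent in both strains.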